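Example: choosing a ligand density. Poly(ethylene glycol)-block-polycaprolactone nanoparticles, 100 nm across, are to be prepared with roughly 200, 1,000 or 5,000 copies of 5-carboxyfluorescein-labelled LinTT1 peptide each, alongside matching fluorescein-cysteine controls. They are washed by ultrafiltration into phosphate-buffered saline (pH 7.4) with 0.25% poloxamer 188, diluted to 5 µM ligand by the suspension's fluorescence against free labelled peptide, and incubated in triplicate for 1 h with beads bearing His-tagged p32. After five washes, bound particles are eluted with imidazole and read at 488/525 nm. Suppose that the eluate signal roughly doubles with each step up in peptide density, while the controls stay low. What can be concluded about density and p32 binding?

The signal is the number of particles recovered multiplied by the brightness of each, and density changes both the dose and the brightness. At 5 µM ligand, the three preparations nominally contain 25, 5 and 1 nM particles. Dye spacing also falls from roughly 13 to 6 to 2.5 nm, so the densest particles will probably self-quench and be dosed above their nominal concentration.

If the beads have ample spare capacity, this largely cancels. Every input has the same fluorescence, and intact particles are similarly quenched in the eluate, so twice the signal means twice the fraction captured.

Spare capacity cannot be assumed, however. At 25 nM, each millilitre holds enough particles to cover roughly 1,000 cm² or more, which could easily exceed the accessible surface of a small bead aliquot. If the beads fill up, the signal mainly follows brightness per particle. Five times as many dyes, partly quenched, could then double the reading with no gain in particles bound. Low control signals do not distinguish these cases, because the controls barely bind at any density.

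To separate them, we should titrate matched particle concentrations, using a fixed amount of a separate core label to count bound particles.

The result supports peptide-dependent binding to the p32 beads, but it does not establish that higher density improves binding or that 5,000 copies is the best choice.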